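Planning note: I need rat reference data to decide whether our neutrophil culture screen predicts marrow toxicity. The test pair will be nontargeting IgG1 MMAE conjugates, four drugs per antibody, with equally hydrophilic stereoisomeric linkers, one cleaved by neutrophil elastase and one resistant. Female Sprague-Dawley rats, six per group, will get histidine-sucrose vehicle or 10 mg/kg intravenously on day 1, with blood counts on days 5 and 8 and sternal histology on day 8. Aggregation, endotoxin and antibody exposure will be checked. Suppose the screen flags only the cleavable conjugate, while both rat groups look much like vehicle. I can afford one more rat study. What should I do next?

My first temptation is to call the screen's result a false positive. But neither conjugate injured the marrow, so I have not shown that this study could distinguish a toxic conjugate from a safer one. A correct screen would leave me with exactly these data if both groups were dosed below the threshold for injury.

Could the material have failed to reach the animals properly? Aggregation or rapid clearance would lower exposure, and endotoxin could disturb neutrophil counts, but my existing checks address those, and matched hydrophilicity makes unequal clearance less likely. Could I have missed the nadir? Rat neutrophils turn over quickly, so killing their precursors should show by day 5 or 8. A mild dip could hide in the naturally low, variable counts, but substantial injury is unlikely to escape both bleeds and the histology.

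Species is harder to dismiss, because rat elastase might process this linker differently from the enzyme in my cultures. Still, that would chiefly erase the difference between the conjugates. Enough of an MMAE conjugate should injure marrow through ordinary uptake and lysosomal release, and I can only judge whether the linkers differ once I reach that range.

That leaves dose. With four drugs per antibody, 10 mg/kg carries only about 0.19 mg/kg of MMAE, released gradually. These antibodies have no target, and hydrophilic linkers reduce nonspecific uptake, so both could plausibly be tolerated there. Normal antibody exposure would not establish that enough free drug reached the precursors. Yet exposure can fall short in duration as well as in height. Have I any reason to think that injury from elastase cleavage appears after one injection? Eight days of observation cannot exclude a small loss that builds with each cycle, and a much larger dose might injure both groups through the uptake they share.

That is as far as the logic takes me, and the rest comes only from experimental findings. Early marrow toxicity tends to follow linker hydrophobicity, whereas a hydrophilic, cleavable linker can look harmless at one week and deplete marrow after several weekly doses. The evidence is limited and the minimum number of doses unknown, but it makes a false negative in my rats a real risk.

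I will spend the last study on the same pair and vehicle, six rats per group, dosing 10 mg/kg on days 1, 8, 15 and 22. The main comparison will be neutrophils and reticulocytes on days 22 and 29, with marrow histology on day 29. Late suppression mainly in the cleavable group would support the screen, while continued similarity would count against it.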